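Dear student,

Can a large sample mislead as badly as a small one? Lung-function equations pooled across ancestries predict surprisingly large volumes in the very old. Probably the oldest data are dominated by the group with the largest lungs, so a change in membership passes for slower ageing.

Ash dieback surveys run a similar risk. On the sickest saplings, the handiest shoots are vigorous basal sprouts, which can show inexplicably little damage. Tagging more of them only strengthens a false impression of health. Both comparisons change their ingredients along the way. Now consider your plan.

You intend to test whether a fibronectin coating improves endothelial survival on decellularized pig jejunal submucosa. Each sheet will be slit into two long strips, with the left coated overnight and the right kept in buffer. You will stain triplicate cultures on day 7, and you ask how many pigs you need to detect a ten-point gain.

No number will suffice while coating follows side. Tissue region is your equivalent of ancestry or shoot type, and extra pigs would repeat the imbalance. This submucosa has adjacent smooth and wrinkled regions, which your cut can separate. Despite similar histology and collagen, smooth tissue gives about 40 points more viability, enough to invent or bury your gain.

Photograph the regions, cut along their boundary, and randomise pieces of each to coating or buffer. In a pilot, calculate coated minus uncoated viability within each region of each pig. Then use the spread of those differences between pigs to choose your number of animals.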